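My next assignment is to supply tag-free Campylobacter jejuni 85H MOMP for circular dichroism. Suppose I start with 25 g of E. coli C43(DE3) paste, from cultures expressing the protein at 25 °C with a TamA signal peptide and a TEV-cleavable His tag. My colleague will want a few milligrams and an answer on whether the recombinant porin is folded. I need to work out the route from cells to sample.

My instinct with a porin is to remove the inner membrane with sarkosyl first. That is the step I must leave out. Recombinant MOMP treated that way will not dissolve in SB3-14, LDAO or octyl-POE, even though sarkosyl followed by octyl-POE works in the native host. I would end up with a stubborn pellet and might wrongly tell my colleague that it was all misfolded.

Whether sarkosyl makes the protein insoluble or simply removes the folded portion is unresolved. I don't need that answer, because extraction from untreated total membranes is much better in either case. Both 1% SB3-14 and 5% Elugent work. SB3-14 seems to stop TEV, and cleavage proceeds in Elugent, so I will use Elugent.

1. I will lyse the cells, remove debris and pellet the total membranes.
2. I will homogenise them in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent, then rotate overnight at 4 °C.
3. After an hour at 100,000 × g, I will add three volumes of detergent-free buffer to the supernatant, bringing Elugent to 1.25%.
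4. I will circulate this over nickel resin overnight at 4 °C, wash with 0.25% Elugent and 30 mM imidazole, and elute by raising imidazole to 250 mM.
5. I will add 1 mg of His-tagged TEV and dialyse overnight at room temperature against buffer with 10 mM imidazole.
6. I will pass the sample over nickel again and keep the flow-through, leaving protease and uncut protein on the resin.
7. I will exchange into 0.45% (w/v) C8E4 by gel filtration and pool the trimers.

At roughly 10 mg per 50 g of cells, I can hope for about 5 mg. That covers the request, so I will book three overnight steps and judge folding from the purified sample.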